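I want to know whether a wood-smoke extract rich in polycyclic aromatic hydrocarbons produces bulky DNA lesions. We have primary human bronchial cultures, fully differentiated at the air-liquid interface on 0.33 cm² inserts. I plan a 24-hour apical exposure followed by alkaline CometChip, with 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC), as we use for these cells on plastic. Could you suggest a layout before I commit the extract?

Lower the inhibitors first, starting at 0.25 mM HU and 2.5 µM AraC in the basal medium throughout exposure. You need them to hold excision repair intermediates open as breaks, but your monolayer recipe raises damage in differentiated vehicle controls and could hide a modest smoke response.

Pilot 0, 0.125, 0.25, 0.5 and 1 mM HU, with AraC at one hundredth of each concentration. Give every level both vehicle and benzo[a]pyrene. After washing off mucus, apply 25 µL of 30 µM benzo[a]pyrene in buffered saline with 0.5% DMSO, which delivers about 0.57 µg/cm².

Score median percent tail DNA per insert. Keep a pair that reveals benzo[a]pyrene damage without itself causing cytotoxicity or lifting controls above 20–30%. The starting values rest on limited benzo[a]pyrene work, so let your pilot decide.

Then test extract dilutions with and without inhibitors, each against its own vehicle. Check CYP1A1 induction, apical lactate dehydrogenase release and barrier resistance. Damage that appears only with inhibitors supports excision repair, although it cannot tell you which adduct formed.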